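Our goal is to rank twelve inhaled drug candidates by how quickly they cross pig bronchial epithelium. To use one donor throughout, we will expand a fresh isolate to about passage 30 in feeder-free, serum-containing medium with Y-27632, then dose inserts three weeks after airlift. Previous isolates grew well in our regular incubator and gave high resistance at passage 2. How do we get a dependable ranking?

Your ranking depends on the barrier surviving until dosing, so expand at 2% O₂ from isolation, then differentiate at ambient oxygen with Y-27632 still present. Cells carried that far in a regular incubator look fine but nearly always detach within about two weeks of airlift, regardless of differentiation oxygen. You would be measuring diffusion through exposed membrane. Success at passage 2 cannot exclude this. Because the supporting evidence is sparse, confirm that passage 30 inserts hold their resistance for three weeks before using any compound, and compare transport only across intact layers.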